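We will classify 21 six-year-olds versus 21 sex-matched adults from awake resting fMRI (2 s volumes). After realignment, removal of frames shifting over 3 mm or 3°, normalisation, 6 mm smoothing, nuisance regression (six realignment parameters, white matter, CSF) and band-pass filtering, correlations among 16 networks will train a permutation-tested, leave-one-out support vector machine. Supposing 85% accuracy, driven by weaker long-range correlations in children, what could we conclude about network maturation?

The 3 mm/3° cutoff retains movements of a few tenths of a millimetre, which are enough to distort correlations. Six-year-olds typically move considerably more than adults, and motion tends to weaken long-range relative to short-range correlations, mimicking our supposed result. Our nuisance regression removes this only partly, and permutation testing cannot identify why groups differ. Accuracy of 85% would therefore show that the scans are distinguishable, without establishing maturation. We will censor at roughly 0.2–0.3 mm framewise displacement, equalise retained data, repeat classification in motion-matched subsets and test a motion-only classifier. We will infer maturation only if the long-range difference survives matching and no longer tracks movement.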